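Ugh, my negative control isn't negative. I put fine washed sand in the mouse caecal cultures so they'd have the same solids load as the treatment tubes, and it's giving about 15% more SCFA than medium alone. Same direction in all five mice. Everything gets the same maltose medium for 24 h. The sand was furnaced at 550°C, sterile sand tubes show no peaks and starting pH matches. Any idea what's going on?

The sand is probably having a real effect. Inert particles can modestly raise SCFA production even in sugar-rich medium, and more so with finer grains or a larger mass. This doesn't hold in every lab, so check it in your caecal cultures as below. Your furnacing and sterile tubes already make organic contamination unlikely. I'd consider three explanations, in this order.

- Cells may colonise the grains and the settled bed, though this mechanism is unproven. Being close together can speed growth and the conversion of lactate to butyrate and propionate, giving more SCFA at 24 h from the same maltose. If so, match your control to the treatment by particle size and approximate surface area, since equal weights can offer very different surfaces.

- The sand contains carbonate. Shell and limestone survive water washing and 550°C, and may leave starting pH alone while neutralising acid later. That keeps a maltose culture going longer. Soak the sand in 1 M HCl until fizzing stops and rinse to neutral, or use high-purity quartz.

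- The grains break up caecal clumps or help release dissolved gas, particularly if you shake the tubes. Homogenise the inoculum well and keep agitation and headspace identical.

Today, drip dilute HCl on a spoonful of sand and compare final pH in any cultures you still have. Fizzing points to carbonate, and a higher pH despite more SCFA supports it, although a small amount may not fizz visibly.

Next, split one inoculum between medium alone, current sand, acid-washed sand and similarly sized washed glass beads, in triplicate. Include coarser beads and a second bead mass, as a particle effect should grow with mass and shrink with diameter. Measure SCFA, lactate, residual maltose and pH at about 6, 24 and 48 h. If acid washing removes the increase, it was mineral chemistry. If all the fine solids give it without raising pH (glass can leach alkali), it's probably a physical effect, and if medium alone catches up, they are only changing the rate.

Your experiment is still usable. Keep both controls, treat the sand as a particle control, and compare the treatment with each within mouse. If the treatment also gives about 15% more than medium alone, you can't yet credit that to anything beyond adding solids.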